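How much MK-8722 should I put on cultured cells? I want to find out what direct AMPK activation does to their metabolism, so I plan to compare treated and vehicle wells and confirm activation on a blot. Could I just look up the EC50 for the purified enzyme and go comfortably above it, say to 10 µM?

Start nearer 1 µM. In C2C12 cells kept without serum, an hour at 10 µM suppresses respiration and mitochondrial ATP production, while 1 µM does not. The cells show no apparent loss, so you could easily mistake the consequences of impaired mitochondria for direct AMPK effects. The cutoff isn't established for other lines, serum or longer treatments, so stay low there too. Skip the EC50 calculation, because those values can shift tenfold or more between enzyme preparations.

Using your own medium and timing, run vehicle, 0.1, 0.3, 1, 2.5 and 10 µM at equal DMSO, plus phenformin as a stressed comparison. Probe for phospho-ACC and AMPK phospho-Thr172. You want the least drug that gives a strong ACC band without signs of stress.

If ACC tops out before Thr172 goes up, use the first dose at which it tops out. If both go up together, check oxygen consumption or AMP/ATP at the dose you need. Drop the dose or swap compounds if that shows stress, and otherwise go ahead with it as your provisional working dose.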